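In ¹H NMR of rat and chicken feces, unfiltered fecal water and methanol–chloroform (Bligh–Dyer) extracts show a broad background that varies between samples, mainly at 1–5 ppm. It occurs even with a sharp TSP reference peak, and doubling the relaxation delay does not reduce it. Routine integration counts this background as metabolite signal, which especially affects weak peaks and could distort group comparisons. Ultrafiltering fecal water leaves little or no background. Residual macromolecules are the likely source, although this is not established.

1. Ultrafilter fecal water instead of using Bligh–Dyer extraction, which gives lower concentrations. Use one preparation throughout each comparison.
2. Wash each 3 kDa filter ten times to remove glycerol, each time spinning 500 μL of water at 14,000 × g for 5 minutes.
3. Spin 350 μL of fecal water through it at 14,000 × g for 30 minutes at 4 °C, and analyze the filtrate. Filters may retain metabolites, so if absolute concentrations matter, measure recovery by spiking before filtration.

To skip filtration, or for other materials, where this behavior is not established, check first. Overlay equally scaled spectra at 1–5 ppm. If baselines all lie flat at zero and TSP is sharp, integrate as usual. Otherwise, split a few samples, filter one half, and run both halves and a filtered buffer blank with matched settings. If only unfiltered halves show background or broad TSP, filter throughout. If filtrates or the blank show distortion, check phasing, water suppression and filters first.

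If you cannot filter everything, baseline subtraction is a fallback. From each point, subtract the minimum within 175 Hz on either side, then subtract the mean of the corrected spectrum's first sixteenth, which should be signal-free. At 700 MHz, this removes most distortion, although chicken baselines remain less consistent than after filtration, and the unusable region around water widens. Adjusting the width to match filtered aliquots is workable, but matching baselines do not show accuracy. Subtraction generally lowers concentrations, leaving rat values below those of filtrates, although a few, such as galactose, rise.

Without subtraction, unfiltered chicken fecal water reads consistently higher than filtrates, possibly from background or filter losses. Unfiltered rat fecal water mostly gives fitted concentrations similar to filtrates, but expect about half the samples to fail a 1 Hz TSP linewidth limit.

Routine processing is enough for identifying abundant metabolites. Provided TSP is sharp, it also suffices for integrating resolved peaks that dwarf the background or whose surrounding baseline is at zero. For other quantitative work, ultrafilter, or use subtraction only after confirming key results at nearby widths and in filtered aliquots.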